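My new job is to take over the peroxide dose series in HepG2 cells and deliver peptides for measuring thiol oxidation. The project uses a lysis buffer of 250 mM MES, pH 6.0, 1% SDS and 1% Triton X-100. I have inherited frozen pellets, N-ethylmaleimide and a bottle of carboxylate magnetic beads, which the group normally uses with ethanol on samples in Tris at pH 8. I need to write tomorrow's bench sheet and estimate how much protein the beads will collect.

The main decision is whether to bring these lysates up to pH 8, and I see no need. SP3 capture works in this MES buffer, so my working estimate is at least 90% bound. The mild acidity is there to protect the thiols, and it can stay.

I could easily talk myself into a much lower figure. SDS makes proteins negative, carboxylates are negative too, and some native proteins withstand plenty of ethanol. Yet mine will be unfolded, and ethanol probably weakens the hold of SDS and drives them to aggregate on the beads. The strong buffer should also damp the repulsion. That explanation is tentative, and I have no grounds to claim that pH 6.0 actually improves binding.

Tomorrow I will work in this order.

1. I will lyse with 100 mM N-ethylmaleimide, except in the total-thiol controls, sonicate so that DNA cannot disrupt binding, and hold at 55 °C for 30 minutes.
2. I will bring 200 µg of protein to 200 µl and mix it for five minutes with 40 µl of the 50 µg/µl bead stock.
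3. I will add 400 µl of absolute ethanol, shake for five minutes, allow two for magnetic separation and set the liquid aside.
4. I will rinse twice with 80% ethanol.
5. I will digest on the beads in 50 mM HEPES, pH 7.7, with trypsin and Lys-C at 1:100 each by mass, since the pair misses fewer sites than trypsin alone. Then I will elute once more and combine the eluates.

For my check, the saved liquid's concentration times its volume, over 200 µg, gives the unbound share. A 10% loss is only about 0.03 µg/µl, so my standards must match its composition. Should I find far more than 10–20%, I will look at the blank, the ethanol fraction, the bead dose and the sonication first. I will record peptide yield separately, and about half would not alarm me.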